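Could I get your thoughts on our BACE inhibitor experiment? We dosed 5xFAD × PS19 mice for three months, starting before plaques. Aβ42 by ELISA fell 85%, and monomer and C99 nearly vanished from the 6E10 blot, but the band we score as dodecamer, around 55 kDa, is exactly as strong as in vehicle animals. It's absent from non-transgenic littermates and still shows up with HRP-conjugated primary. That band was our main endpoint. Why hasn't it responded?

Most likely the band isn't an Aβ dodecamer, and my first bet is the human tau from PS19. Your inhibitor clearly worked, and with dosing started before plaques, an Aβ assembly should have fallen too. Your controls argue against endogenous IgG, but show only that the band depends on one of the transgenes.

PS19 brain can give a 6E10 band at about 55 kDa without any human APP, and a BACE inhibitor wouldn't be expected to change it. Cross-reaction with tau is the likely explanation, but isn't proven. Next is a fragment of human APP made without BACE cleavage, since 6E10 also recognizes APP and sAPPα. A stable Aβ assembly formed before dosing is a distant third.

The quickest test is to run 5xFAD-only and PS19-only lysates beside the cross, matched for age, region and extraction. Probe a duplicate for total human tau to compare position and level, since a blank PS19 lane only reassures if it holds at least as much tau. A band in PS19-only brain can't be human Aβ and points to tau, which you can test by immunodepleting with HT7 alongside a mock depletion. If it follows 5xFAD, probe with 22C11, an APP C-terminal antibody, and antibodies specific for the free ends of Aβ, such as 82E1 and an anti-Aβ42. Include synthetic Aβ as a positive control. Removal of the band by APP immunodepletion would be strong evidence for a fragment. If it remains ambiguous, immunoprecipitate with 6E10 and send that gel slice for mass spectrometry.

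Meanwhile, report it as an unchanged 6E10-reactive band of about 55 kDa, without counting it as Aβ or concluding that oligomers resist treatment. Keep it as your stated primary endpoint, explain the identity problem, and support the drug effect with soluble and insoluble Aβ42 and plaque load.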